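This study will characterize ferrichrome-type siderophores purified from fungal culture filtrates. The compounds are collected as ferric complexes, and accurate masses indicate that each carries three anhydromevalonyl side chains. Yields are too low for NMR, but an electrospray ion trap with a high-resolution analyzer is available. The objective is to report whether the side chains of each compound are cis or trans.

Geometry will be assigned from the iron-free ligands, because the isomeric ferric complexes fragment too similarly to distinguish.

Starting with a trial portion, we will heat each aqueous complex with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the aqueous phase on C18. After confirming a decrease of 52.91 Da, we will fragment [M+H]⁺ at about 35% normalized collision energy and at neighboring settings.

A compound will be scored as trans if it gives a rich spectrum with prominent loss of internal hydroxyornithine (130.074 Da), all three acyl groups being retained. It will be scored as cis if successive acyl losses (112.052 Da each) dominate a sparse spectrum.

Cis compounds also weakly lose an acyl group plus water (130.063 Da), so a nominal loss of 130 will not suffice. We will weigh its intensity and measure the precursor-to-fragment difference at a resolving power near 100,000.

Results will be reported as MS/MS assignments. Few compounds support the rule, and mixed cis/trans molecules are untested, so intermediate patterns will require standards.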